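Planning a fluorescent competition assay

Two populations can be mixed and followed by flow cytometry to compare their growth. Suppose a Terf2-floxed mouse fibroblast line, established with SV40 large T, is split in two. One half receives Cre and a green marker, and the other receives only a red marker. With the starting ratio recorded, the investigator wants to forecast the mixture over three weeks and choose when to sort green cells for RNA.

Begin by determining whether p53 is genetically absent or merely inhibited, using the line's records and sequencing if necessary. Large T alone puts it in the second category. The easy forecast, that both colors will keep growing because the checkpoint is gone, ignores the intensity of the damage. Continuous signaling from many uncapped telomeres probably activates enough p53 to drive transcription despite large T.

Accordingly, expect deleted cells to induce p53 targets and stop multiplying, so that the green fraction falls. Sort at about one week, since later green populations may be dominated by cells that avoided deletion. Verify reduced TRF2 and RAP1 in the sorted material, and seed some sparsely to reveal colony-forming escapers.

Compare green with red cells by quantitative PCR for Cdkn1a, Mdm2 and Gdf15. Agreement among them is more persuasive than Cdkn1a alone. Should green cells persist, complete these checks before crediting p53 inactivation.

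This forecast has a slim experimental basis and gives no exact rate of decline. It should not be transferred to human cells, p53-null lines or short-lived damage.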